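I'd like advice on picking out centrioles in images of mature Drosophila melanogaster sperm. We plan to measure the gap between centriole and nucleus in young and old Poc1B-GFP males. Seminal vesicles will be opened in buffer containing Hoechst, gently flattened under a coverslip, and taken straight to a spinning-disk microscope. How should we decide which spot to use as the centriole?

Best answer: Whenever a fluorescent dot stands in for an organelle, ask what delivered the fluorophore. An added detection reagent can settle near the structure on its own and shift its apparent position. The base of the mature fly sperm nucleus is such a place: most goat and donkey IgG secondaries label it without any primary, and only partly overlap the real centriole.

Although the mechanism is unknown, that false signal requires an antibody conjugate on the slide. Your preparation contains no antibody. Its green fluorescence comes from Poc1B-GFP, an established marker of the mature centriole.

Go ahead in the standard way. Collect short z-stacks without saturating the camera, take the GFP focus at the nuclear base as the centriole, and measure from its center to the end of the Hoechst signal, using the same thresholds for both ages.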